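If you add plenty of a compound, does its target see plenty? Consider a reagent that attacks a site on the inner face of a membrane transporter. You can flood the cells with it and inhibit only some of the binding. Open the membrane with enough detergent and inhibition becomes complete. The shortage was inside the cell.

Or consider a plant that is sterile because it lacks the hormone jasmonate. Spray on the active hormone and it may still set almost no seed, possibly because the spray never reaches the anthers within the closed buds. In both cases, the dose applied is a poor guide to the dose received.

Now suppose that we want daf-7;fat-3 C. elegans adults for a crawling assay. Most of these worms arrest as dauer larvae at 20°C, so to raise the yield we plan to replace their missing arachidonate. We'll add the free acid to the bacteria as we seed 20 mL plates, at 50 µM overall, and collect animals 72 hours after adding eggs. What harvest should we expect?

Once again, we are counting on a molecule to get through living barriers unaided. The lawn corresponds to the reagent bath or the spray, and the worm's internal cells to the hidden target. So we should suspect a smaller response than the dose promises.

For this strain we can be more definite. Expect roughly the untreated outcome, with upwards of four in five arrested. We would be short of adults, and might wrongly decide that arachidonate can't help. Yet its methyl ester does reduce dauers at the same concentration. That is something known from the worms themselves, and easier passage through membranes is only the likely explanation.

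We need healthy animals, so breaking them open is no option. Instead, prepare 100 mM methyl arachidonate in ethanol and mix 10 µL into each plate's bacteria immediately before seeding. Check the gain against an ethanol-only plate, and seed spares, because some larvae may still arrest.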